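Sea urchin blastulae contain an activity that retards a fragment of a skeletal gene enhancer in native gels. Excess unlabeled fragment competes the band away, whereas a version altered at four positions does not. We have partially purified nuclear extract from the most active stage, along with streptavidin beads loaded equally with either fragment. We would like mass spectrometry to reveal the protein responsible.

Start from what beads collect. Suppose each half of the extract contains F units of factor and N of sticky proteins. Wild-type beads capture a fraction w of the factor, mutant beads a smaller fraction m, and both capture a fraction s of the sticky proteins.

One incubation yields wF + sN and mF + sN. Since N greatly exceeds F, background dominates. Since m exceeds zero, rejecting everything in the control can reject the factor.

Now keep the supernatants and incubate each with fresh beads of the opposite type. The second beads collect:

- Mutant first, wild-type second: w(1 − m)F + s(1 − s)N.
- Wild-type first, mutant second: m(1 − w)F + s(1 − s)N.

Background falls equally in both, especially for the stickiest proteins. Meanwhile, the factor's enrichment is multiplied by (1 − m)/(1 − w), which is large when wild-type depletion is nearly complete.

The model assumes a stable factor, and practical evidence is sparse. Confirm by gel shift that activity survives the first mutant beads and largely disappears after the first wild-type beads. Then wash the second beads identically, salt-elute, and compare the active fraction with its control, ranking enriched proteins by spectra and distinct peptides.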